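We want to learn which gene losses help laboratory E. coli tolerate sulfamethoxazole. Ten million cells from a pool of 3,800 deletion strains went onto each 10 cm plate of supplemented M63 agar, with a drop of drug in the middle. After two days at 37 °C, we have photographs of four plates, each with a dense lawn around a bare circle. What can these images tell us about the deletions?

Such images arise from cells dividing at different speeds along a drug gradient. A single cell needs roughly twenty doublings to become visible, so:

Time to visibility ≈ 20 × local doubling time.

The lawn meets little drug and finishes quickly. A resistant cell inside the zone may still be partly inhibited. If, for illustration, it doubles every seven hours, it needs about six days. Its growth without drug would not reveal this.

Next consider how many such cells are present:

Cells per strain = (cells plated / strains) × (selective band area / plate area).

Here, (10,000,000 / 3,800) × (200 mm² / 7,850 mm²) gives nearly 70. Coverage is ample, but it does not enter the first equation. All four plates can therefore be bare simply because they are young.

Although 48 hours generally suffices for other drug classes, sulfonamides need about a week. Record these images as inconclusive and score on day seven against parent-only plates incubated equally long, which reveal spontaneous mutants and fading inhibition. The minimum wait is unknown, so photograph daily to see when the excess of library colonies levels off.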